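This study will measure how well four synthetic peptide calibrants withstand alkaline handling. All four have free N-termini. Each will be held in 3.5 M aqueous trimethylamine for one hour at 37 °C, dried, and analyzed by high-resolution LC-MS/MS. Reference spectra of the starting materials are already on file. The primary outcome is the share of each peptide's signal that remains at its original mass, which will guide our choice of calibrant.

We will search for a variable N-terminal addition of 12.000 Da and include its signal in the denominator. Trimethylamine, however fresh, can contain formaldehyde that condenses with N-termini, so omitting this product would overstate the unmodified share. Assignment will require accurate mass, shifted b ions and unchanged y ions.

Each peptide will also be run without amine and with amine pretreated with 7–9 mol% n-propylamine for 20 minutes at room temperature. An adduct confined to untreated reagent will be attributed to the aldehyde. Evidence for pretreatment is limited, so these controls will also verify it.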